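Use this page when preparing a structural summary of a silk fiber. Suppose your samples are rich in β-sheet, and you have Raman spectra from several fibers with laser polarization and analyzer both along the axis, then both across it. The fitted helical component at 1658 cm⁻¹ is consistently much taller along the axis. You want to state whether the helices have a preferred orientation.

Amide I leaves helix orientation in doubt when its helical component is unpolarized, as happens in recluse ribbon silk even while other helix-associated bands are polarized. Here that component clearly differs between directions, so the ambiguity does not arise and the ordinary reading applies.

1. Fit amide I with five Gaussian–Lorentzian peaks, sharing positions, widths and shapes between spectra. This ensures that you compare the same component in both.
2. Calculate P = (I∥ − I⊥)/(I∥ + I⊥) from the heights at 1658 cm⁻¹. The ratio lets you compare fibers of different overall brightness.
3. Repeat the fit with different starting values and different numbers and widths of neighboring peaks, because the result should not rest on one fitting choice.
4. Confirm that most coil bands are near zero and most sheet bands agree in magnitude, since these are your internal controls. Note 1266 and 1416 cm⁻¹ in passing, as this costs little.
5. With those routine checks passed, give P and report that the helices are preferentially oriented.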